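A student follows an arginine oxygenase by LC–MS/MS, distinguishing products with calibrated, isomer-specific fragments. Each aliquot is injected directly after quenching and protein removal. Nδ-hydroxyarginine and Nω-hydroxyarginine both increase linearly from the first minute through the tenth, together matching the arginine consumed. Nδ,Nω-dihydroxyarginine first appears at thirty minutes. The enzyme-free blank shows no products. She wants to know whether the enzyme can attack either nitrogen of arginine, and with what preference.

**1. When can a monohydroxy product give a false picture of selectivity?**

It can mislead when dihydroxyarginine is already present, because that compound can lose a hydroxyl nonenzymatically. An isomer formed this way lags behind the dihydroxy product and grows at its expense in stored, protein-free samples.

**2. Could that account for her early measurements?**

No. Both isomers accumulate without a lag, well before any dihydroxyarginine appears. She has no need to age these samples. Given the clean blank, she can accept both as direct products and draw two solid arrows from arginine.

**3. How should she calculate the preference?**

She should fit each isomer's concentration against time over the first ten minutes. The slopes, vδ and vω, are the initial rates, and vδ/(vδ + vω) is the fraction of first hydroxylations at Nδ. Replicate reactions provide the uncertainty. She should omit later points, when further reactions can alter both pools. To learn which isomer undergoes the second oxidation, she can supply each separately as substrate.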